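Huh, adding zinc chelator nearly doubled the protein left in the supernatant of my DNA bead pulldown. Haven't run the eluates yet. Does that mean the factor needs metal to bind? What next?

It might, and zinc-dependent binding is a reasonable bet if the factor has a predicted zinc finger. But the supernatant only shows that less protein came down with the beads. The size of the change matters too: going from 5% to 10% unbound means little, whereas 45% to 90% is a near-complete loss.

Run the eluates next, beside equivalent fractions of input, supernatant and washes. Boil the beads in SDS sample buffer afterwards to recover anything left behind. There are three main possibilities:

1. The factor needs metal to bind DNA. The eluate should lose what the supernatant gained, and control beads should carry little protein. Adding zinc back should restore binding.

2. The chelator reduces sticking or precipitation. Trace zinc can aggregate proteins, especially His-tagged ones, which then come down with the beads. You'd see protein on control beads, or in a spun tube with no beads, and less of it with chelator. Spin the input first and add 0.05% Tween 20.

3. The addition changed the buffer. EDTA stocks can shift pH and also remove magnesium, while TPEN and phenanthroline usually bring solvent with them. Check the pH and match the vehicle.

For the repeat, compare specific DNA, scrambled DNA and bare beads, each with vehicle, chelator, and chelator followed by zinc. If you need a starting point, try 100 µM TPEN for 30 minutes before adding the beads. For the rescue, add zinc to about 10 to 20 µM above the chelator concentration, or desalt first and add 10 µM. A large excess can precipitate protein and fake a rescue. Include 0.5 mM TCEP, because stripped cysteines oxidise readily, and try magnesium in parallel to test metal specificity.

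Loss and rescue on the specific DNA alone would be good evidence for a zinc requirement. A failed rescue is inconclusive, since some zinc domains don't refold. In that case, or if bead background stays high, try a gel shift in EDTA-free buffer and a mutant in a predicted zinc ligand.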